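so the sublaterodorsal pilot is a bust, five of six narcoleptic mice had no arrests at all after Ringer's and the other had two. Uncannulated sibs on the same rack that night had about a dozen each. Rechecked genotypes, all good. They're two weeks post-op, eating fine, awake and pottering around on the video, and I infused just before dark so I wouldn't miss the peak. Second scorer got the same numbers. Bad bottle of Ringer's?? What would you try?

Probably the procedure itself. Pontine cannulation plus vehicle infusion shortly before recording can nearly abolish arrests in mice that are awake and normal looking, and your sibs skipped the surgery and handling as well as the Ringer's. Whether handling stress, the implant or tissue damage matters most is uncertain, so separate them. Leave the same six untouched for a few days, then record a full night alongside the sibs. Meanwhile, check any later footage from the pilot, since arrests returning toward morning would suggest a temporary effect.

If the arrests come back, do a mock infusion on another night, with the same handling but no injector entering tissue. If that suppresses them, try habituating daily for about a week, using cupping or a tunnel. Or connect the lines through a counterbalanced swivel two or three hours early and start the pump remotely. Avoid isoflurane for the hookup.

If they stay low when untouched, suspect the implant. Guides can damage the sublaterodorsal neurons needed for atonia while leaving waking behavior normal. First check that these mice haven't lost a wheel or cagemates that the sibs still have, then retest after another week or two of recovery. Jerking during REM sleep would point to damage. If there's no improvement, section a couple, and give the next cohort finer guides ending about 1 mm above the target.

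If only the real infusion suppresses arrests, suspect injector trauma or volume, and try 50 to 100 nl per side at 25 to 50 nl/min. The bottle comes last, though fresh sterile Ringer's or aCSF is cheap enough to use anyway.

For the next run, record baselines before and after surgery. A familiar wheel and a little chocolate at lights off, in every condition, may raise the rate, though a wheel alone won't prevent the drop. These fixes are unproven, so plan on roughly 5% of the unoperated count until your vehicle nights show otherwise. That can still reveal a large increase against vehicle in the same mice, but to test suppression you must raise the rate first. If acute infusions remain too disruptive, reverse microdialysis or chemogenetics may let you manipulate the region with less disturbance.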